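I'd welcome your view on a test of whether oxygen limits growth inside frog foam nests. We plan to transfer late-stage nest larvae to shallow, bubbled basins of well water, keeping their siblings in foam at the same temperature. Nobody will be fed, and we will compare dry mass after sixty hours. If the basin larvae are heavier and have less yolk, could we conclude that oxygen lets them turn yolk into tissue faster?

Not from that alone. You are counting on one resource being absent in both groups while changing what surrounds one of them. An environment can provide a stand-in for whatever you withhold, and the deprived group then does misleadingly well. Bacterial mutants that struggle without manganese can recover when given a little iron, possibly because one metal substitutes for the other.

Your stand-in would be microbes and debris in the basins. Any mass they contribute would be assigned to oxygen, exaggerating its effect. Finding less yolk doesn't exclude this, because larvae can use yolk quickly and swallow things too.

Within two days, larvae in apparently clean water can have guts full of brown material and be producing feces, while their siblings' guts are still solid with yolk. This is known from one species, and its effect on growth is uncertain. Take samples at transfer and, say, every twelve hours. Inspect both groups under a dissecting microscope, scoring yolk, foreign contents and feces separately. An advantage before ingestion would support a difference in yolk use, though not oxygen specifically. If it comes only afterward, report greater growth in water, with incidental feeding among the possible causes.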